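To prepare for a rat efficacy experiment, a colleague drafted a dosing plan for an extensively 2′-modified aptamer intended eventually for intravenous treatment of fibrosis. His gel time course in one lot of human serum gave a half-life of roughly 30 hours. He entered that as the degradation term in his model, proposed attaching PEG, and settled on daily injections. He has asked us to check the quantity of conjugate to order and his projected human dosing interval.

A serum half-life belongs to the serum as much as to the aptamer, and it can move more than tenfold between human sources. The 30-hour input could become a few hours or less with another lot. Both the order and the projection should wait until he knows that range and where a proven molecule falls within it.

He should first source three or more independent human sera plus rat serum, keeping them unmixed and avoiding heat inactivation. He also needs a clinically validated comparator with related chemistry. Pegaptanib's oligonucleotide would serve, PEGylated when the candidate is, and similarly capped if possible. A preliminary run with the comparator will identify the most aggressive serum, some of which he should bank.

Next, he should incubate both molecules concurrently in each serum at 37 °C, holding concentration and serum fraction constant. The zero sample goes into serum already quenched. Further samples follow at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours, with times shifted as needed to bracket each half-life.

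After denaturing PAGE, he should fit the intact fraction to exp(−kt) and take 0.693/k, giving only a minimum where more than half is left. Each serum gets its own candidate-to-comparator ratio. Two flat curves call for a more aggressive serum.

The order is justified if the candidate equals or beats the comparator in aggressive serum and persists long enough in typical ones. A repeatable shortfall means redesign, because PEG may give less than a twofold gain against nucleases. Support for this criterion is limited, so he should rerun near ties independently and confirm target binding after exposure.

Even a pass will not supply a dosing interval. Circulation time also depends on renal clearance and must be measured in vivo. Rat serum cannot stand in for human serum, and beating a drug injected into the eye does not establish intravenous suitability.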